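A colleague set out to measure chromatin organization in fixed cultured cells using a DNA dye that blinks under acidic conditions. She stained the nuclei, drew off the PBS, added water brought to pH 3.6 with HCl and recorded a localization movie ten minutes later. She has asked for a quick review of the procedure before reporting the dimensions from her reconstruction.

Those dimensions are probably too small. Sudden acidification can shrink even fixed nuclei by roughly 40% in volume, despite the low salt. She should repeat the experiment with stained cells sealed in fresh PBS containing 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose, then wait three to five hours for the pH to approach 3.7. This slow descent distorts much less and improves localization data. Because evidence for the amount of shrinkage is limited, she should compare confocal volumes of the same nuclei before and after acidification.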